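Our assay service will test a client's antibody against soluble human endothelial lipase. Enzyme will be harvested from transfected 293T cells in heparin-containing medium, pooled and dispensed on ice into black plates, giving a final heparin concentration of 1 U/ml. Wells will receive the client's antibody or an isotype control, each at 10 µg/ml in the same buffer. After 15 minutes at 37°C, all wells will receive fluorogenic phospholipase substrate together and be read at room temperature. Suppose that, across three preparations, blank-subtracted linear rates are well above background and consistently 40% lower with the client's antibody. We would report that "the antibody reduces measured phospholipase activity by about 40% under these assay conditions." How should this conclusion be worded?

We should first ask whether anything besides the antibody differs between the wells. Both arms draw on one enzyme pool, receive the same concentration of immunoglobulin in the same buffer, and get substrate together. Cooling from 37°C to room temperature will affect the rates, but it affects both arms, and linear traces well above background argue against temperature drift, substrate depletion or blank subtraction creating a 40% gap three times.

The preincubation deserves more thought, because endothelial lipase may lose activity at 37°C. Spontaneous decay would also occur in the isotype wells, though. If the client's antibody speeds that decay instead of blocking the active site, it still reduces measured activity, and our sentence claims no mechanism. Likewise, heparin could alter enzyme stability or epitope access, so the percentage might differ for enzyme bound to cell surfaces. But heparin is matched here, and we are only describing these conditions.

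Conditioned medium may also contain other phospholipases. That would matter if we claimed that exactly 40% of endothelial lipase activity was inhibited, whereas we say measured phospholipase activity. Nor does a single concentration establish potency or maximal inhibition, but we claim neither. As for optical interference, an unlabelled antibody at 10 µg/ml is very unlikely to quench the product appreciably more than its control does.

We can confidently keep the conclusion, simply filling in the comparison: "At 10 µg/ml, the antibody reduces measured phospholipase activity by about 40% relative to isotype control under these assay conditions, across three preparations of soluble human endothelial lipase."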